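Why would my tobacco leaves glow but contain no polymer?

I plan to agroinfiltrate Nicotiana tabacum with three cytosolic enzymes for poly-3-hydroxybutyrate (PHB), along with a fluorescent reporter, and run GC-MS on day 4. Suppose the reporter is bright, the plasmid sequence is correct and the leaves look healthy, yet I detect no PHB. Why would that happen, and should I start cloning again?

Best answer: You may have harvested too soon. In agroinfiltrated Nicotiana benthamiana, a working cytosolic PHB pathway can give no detectable polymer on days 3–5, just when reporters peak. The evidence for that early blank is thin, and its detection limit is unknown, so regard it as a risk in your species.

In N. benthamiana, infiltrating the same leaves again on day 5 with an identical Agrobacterium mixture and harvesting on day 13 gives quantifiable PHB. The reason is unsettled. Polymer may build up slowly, or the second dose may reach more cells or renew the enzymes. Keep both the repeat dose and the wait until you have tested them separately.

To check this in tobacco, assay some leaves on day 5, re-infiltrate half of the rest, and assay both remaining groups on day 13. Give pathway-free controls the same handling and watch for damage. If everything is blank, spike a leaf sample with pure PHB. A missing spike signal points to the assay, while a clear one directs you to the construct. Hold off on cloning until you have those results.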